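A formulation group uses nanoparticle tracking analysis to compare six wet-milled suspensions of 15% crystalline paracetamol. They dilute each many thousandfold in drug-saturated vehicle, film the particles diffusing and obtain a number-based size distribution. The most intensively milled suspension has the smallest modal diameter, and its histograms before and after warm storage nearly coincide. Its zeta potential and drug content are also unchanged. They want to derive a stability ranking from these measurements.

Begin with what happens in the vial. A surface of interfacial energy γ raises the chemical potential of a particle of radius r by 2γV/r, where V is molar volume. Equating this to RT ln(S/S₀), with gas constant R and absolute temperature T, gives

S/S₀ = exp(2γV/rRT).

Solubility S therefore exceeds the bulk value S₀ most for the finest particles. They dissolve and feed larger crystals, and warming speeds the transfer.

Now consider what is counted. A needle measuring 20 × 1 × 1 µm holds the material of over a thousand 300 nm spheres. Considerable drug can thus move into crystals that are rare by number. These settle or miss the tiny viewed volume, while surviving nanoparticles reproduce the old histogram. Zeta potential concerns aggregation, and assay counts drug of any size. The ranking must therefore start from direct observation.

1. Redisperse each fresh suspension and view it undiluted by optical microscopy at 200× and 500×. Photograph a fixed number of fields without letting the slide dry, and score needles longer than 2 µm as present or absent.
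2. List positive batches as initial failures and omit them from the storage analysis.
3. Keep the remainder sealed for ten days at room temperature and at 40 °C. Repeat the microscopy and the tracking, using drug-saturated diluent filtered at 0.1 µm.
4. Reject every batch with needles, however well its histograms overlap. Rank the survivors, then confirm the choice in independent preparations and the final vehicle.
5. If none survives, try gentler milling and more steric polymer.

The evidence for this screen is narrow, and paracetamol may grow in other shapes, so also note any large new crystals. Passing does not establish shelf life. Until the slides are read, the group can report only that nanoparticle size changed little and crystal growth was not assessed.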